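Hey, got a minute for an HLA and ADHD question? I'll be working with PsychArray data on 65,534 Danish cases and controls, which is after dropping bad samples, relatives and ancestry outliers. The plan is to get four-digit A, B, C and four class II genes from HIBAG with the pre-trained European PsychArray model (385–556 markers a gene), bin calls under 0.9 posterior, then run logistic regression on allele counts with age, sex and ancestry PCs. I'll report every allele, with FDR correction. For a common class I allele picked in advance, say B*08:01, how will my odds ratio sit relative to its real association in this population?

HIBAG learns which SNP haplotypes travel with which HLA alleles in people typed for both, then averages many classifiers to give a posterior probability for each genotype. It works well because linkage disequilibrium across the MHC is strong. Accuracy is highest when the allele is well represented in training, the ancestry matches, and the model's markers are on your array.

Since the calls are inferred from someone else's training set, it's fair to ask whether enough could be wrong to move the odds ratio. That becomes a real concern with rare alleles, poorly represented ancestries or sparse marker overlap. You have ancestry-filtered Danes, a European model built for your array and hundreds of markers per gene. B*08:01 is also an especially easy allele, being common in northern Europe and carried mostly on the long, conserved A1-B8-DR3 haplotype. After the 0.9 cutoff, I'd roughly expect no more than a percent or two of its calls to be wrong.

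The model doesn't know who has ADHD, so those errors should fall similarly on cases and controls and pull the estimate slightly towards 1. As a rough illustration, losing even 5% of the log odds ratio would turn a true 1.10 into 1.095, or a true 1.20 into 1.19. That is well inside your sampling error, and errors of this kind won't create an association where there is none. Discarding uncertain calls mainly costs a little precision. Choosing the allele in advance also spares you the inflation that comes from picking the top hit, and FDR correction leaves the odds ratio itself untouched.

Your odds ratio for B*08:01 should therefore sit very close to its real association in this population, with negligible attenuation. Report it with its confidence interval as it stands.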